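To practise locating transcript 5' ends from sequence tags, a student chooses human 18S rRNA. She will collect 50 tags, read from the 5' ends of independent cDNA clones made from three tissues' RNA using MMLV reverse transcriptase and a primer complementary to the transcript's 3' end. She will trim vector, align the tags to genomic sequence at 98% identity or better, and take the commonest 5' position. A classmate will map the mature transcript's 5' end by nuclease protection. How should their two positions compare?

A tag marks where reverse transcription stopped, so I need to ask whether MMLV can cross all of the roughly 1,870 nucleotides of 18S rRNA. That length is manageable, and folding or breakage would mostly scatter the stops.

Modified bases worry me more, because they stop many copies at one place. Two dimethyladenosines lie about 20 nucleotides from the 3' end. A typical primer would cover them, although they could weaken priming or block extension from a short one. Next comes the hypermodified pseudouridine, m1acp3Ψ, at position 1248. It cannot pair normally and is present in nearly all molecules in normal tissues, so using three tissues won't help.

If I allow a rough 10% readthrough, about 45 of 50 cDNAs reaching that base stop there, and at most five continue through another 1,250 structured nucleotides. The truncated products, about 620 bases long, will clone well and pass the 98% filter.

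I therefore expect the positions to disagree. Nuclease protection should find the true end at position 1, while her commonest tag should fall near 1249, about 1.25 kb downstream. Priming within roughly 100 to 200 bases of the 5' end should bring them into agreement.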